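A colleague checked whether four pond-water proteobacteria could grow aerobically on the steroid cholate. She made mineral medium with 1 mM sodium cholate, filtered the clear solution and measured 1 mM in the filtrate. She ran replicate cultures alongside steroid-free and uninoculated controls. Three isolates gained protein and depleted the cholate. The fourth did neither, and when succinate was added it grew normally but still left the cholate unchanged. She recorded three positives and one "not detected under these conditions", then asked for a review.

Her scoring can stand. A negative steroid culture deserves suspicion when a poorly soluble compound, such as cholesterol or testosterone, has been offered in just one way. In that setting, particularly with actinobacteria, a strain may need methyl-β-cyclodextrin or tyloxapol, and both should be tried alongside carrier-free medium.

Here the substrate was sodium cholate, and the full dose was present in the clear filtrate. The cells were already surrounded by dissolved steroid, leaving nothing for a carrier to disperse. Normal growth on succinate in the same medium also shows that this dose was not preventing the fourth isolate from growing. There is no reason to add a carrier series.

She should finish the ordinary calculations, subtracting steroid-free protein from test protein and expressing cholate loss as a fraction of the uninoculated control. The three isolates showing both growth and loss used cholate as their sole carbon source. For the fourth, her wording claims just what was observed. The results can be filed with the medium, concentration and incubation time.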